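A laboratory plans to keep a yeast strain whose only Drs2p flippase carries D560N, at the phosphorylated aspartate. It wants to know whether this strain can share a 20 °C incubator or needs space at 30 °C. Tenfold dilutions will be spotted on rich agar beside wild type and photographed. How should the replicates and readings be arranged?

The strain carries an edit aimed at one activity, and such edits often damage other properties that rely on the same structure. Indeed, in overexpressing yeast, D560N leaves both Drs2p and its partner Cdc50p scarce. That is why E342Q, which purifies normally, is the better inactive control for ATPase assays.

Scarcity misleads, however, only when a defect is attributed specifically to lost catalysis, or when a normal protein yield is assumed. This laboratory is choosing an incubator for this particular strain. Whether poor growth reflects idle pumps or missing ones, the choice is the same.

Proceed with the ordinary spot test. Grow three independent cultures of each strain, adjust them to equal density, and spot each series on plates for both temperatures. Photograph daily for about five days, and use the cooler incubator only if all three mutant cultures grow adequately there.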